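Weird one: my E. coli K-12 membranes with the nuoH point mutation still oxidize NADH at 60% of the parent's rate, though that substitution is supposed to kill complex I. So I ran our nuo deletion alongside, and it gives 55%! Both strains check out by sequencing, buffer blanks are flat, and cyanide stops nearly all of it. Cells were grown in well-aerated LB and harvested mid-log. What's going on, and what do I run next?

You're almost certainly measuring NDH-2, the single-subunit NADH dehydrogenase encoded by ndh. It is strongly expressed during aerobic exponential growth and feeds the same quinone pool and oxidases as complex I, hence the cyanide sensitivity. Your deletion puts that background at 55%, so 60% is just what a dead nuoH mutant could give. The five-point gap means little without replicate preparations.

Run deamino-NADH next, since complex I oxidizes it well and NDH-2 barely does. Assay parent, mutant and deletion side by side with 100 to 150 µM at 340 nm and 30 °C, starting with about 20 to 50 µg membrane protein per mL in your usual buffer. Use three independent preparations harvested at the same OD, because ndh expression shifts with growth phase.

- If the mutant matches the deletion near zero while the parent stays active, the substitution kills activity as expected.
- If the mutant sits reproducibly above the deletion, it has residual activity. Check that a few µM piericidin A abolishes it. Rotenone is a poor inhibitor of the E. coli enzyme.
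- If even the parent is barely active, suspect the substrate stock or damaged complex I. Try fresh substrate and membranes prepared in MES at about pH 6, where the complex is more stable.

Then find out whether the mutant complex is inactive or simply missing, since nuoH substitutions can disrupt assembly. Deamino-NADH:ferricyanide activity, with 1 mM ferricyanide and the oxidases blocked by cyanide, reports on the membrane-bound peripheral arm independently of the quinone site. A parental rate suggests that the enzyme is there, and blue native PAGE with NADH/NBT staining will show whether it is intact.

If you can't get deamino-NADH, compare the piericidin-sensitive NADH rates, using the deletion to check that your dose spares NDH-2. For a longer mutant series, it is worth moving an ndh knockout into your strains by P1 transduction, though the double mutants may grow slowly.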